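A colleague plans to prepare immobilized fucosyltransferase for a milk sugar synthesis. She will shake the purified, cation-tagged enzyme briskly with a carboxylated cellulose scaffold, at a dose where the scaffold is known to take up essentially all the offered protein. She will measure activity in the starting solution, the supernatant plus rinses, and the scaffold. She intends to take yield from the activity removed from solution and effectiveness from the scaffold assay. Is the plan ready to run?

The plan is sound. Activity removed from solution becomes misleading when a substantial amount of protein stays dissolved and is less active per milligram than the starting enzyme. That happens with this enzyme class and scaffold under fast shaking at high loading, where only about a fifth binds. Activity depletion then gives about twice the yield and half the effectiveness obtained from protein.

At her dose, however, practically all the protein ends up on the scaffold. The protein yield is already near 100%, and the activity yield cannot exceed 100%, so there is no room for an appreciable overstatement. This is true whatever happens to the trace left in solution. Any activity lost by the bound enzyme will properly appear as lower effectiveness.

She should calculate yield as (A₀ − A₁)/A₀, where A₀ is the total activity offered and A₁ is the total in supernatant and rinses. Effectiveness is the rinsed scaffold's total activity, assayed under the same conditions, divided by (A₀ − A₁). She can go ahead as written.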